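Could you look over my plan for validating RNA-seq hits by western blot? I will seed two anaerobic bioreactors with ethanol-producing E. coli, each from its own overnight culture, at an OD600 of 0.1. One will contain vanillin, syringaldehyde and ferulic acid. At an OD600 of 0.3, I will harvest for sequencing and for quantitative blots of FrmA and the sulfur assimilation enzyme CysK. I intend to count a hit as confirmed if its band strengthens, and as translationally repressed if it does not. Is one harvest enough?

You need a second harvest. Threefold growth is about 1.6 doublings. At that stage, aromatic inhibitors raise frmA and sulfur assimilation transcripts twofold or more, yet the proteins are plentiful in both conditions and hardly differ. Your rule would call that repression, although RNA and protein agree better overall after further growth.

First, freeze a pellet from each overnight. A third of your harvested biomass will date from inoculation, and most proteins are lost by dilution, while mRNA is replaced within minutes.

Next, keep the planned harvest and collect RNA and protein again above an OD600 of 0.5, when growth exceeds fivefold. Note each reactor's growth phase, because in stationary phase these genes are expressed more strongly in untreated cells. Be prepared for CysK to disagree still, as sulfur assimilation genes remain discordant in later samples.

Finally, blot the inocula beside both harvests, within the linear range and normalized to total protein. Compare band intensities across time as well as between reactors.

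Score an unchanged early band as "transcript induced, no protein difference detected at 1.6 doublings," and keep that hit on your list.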